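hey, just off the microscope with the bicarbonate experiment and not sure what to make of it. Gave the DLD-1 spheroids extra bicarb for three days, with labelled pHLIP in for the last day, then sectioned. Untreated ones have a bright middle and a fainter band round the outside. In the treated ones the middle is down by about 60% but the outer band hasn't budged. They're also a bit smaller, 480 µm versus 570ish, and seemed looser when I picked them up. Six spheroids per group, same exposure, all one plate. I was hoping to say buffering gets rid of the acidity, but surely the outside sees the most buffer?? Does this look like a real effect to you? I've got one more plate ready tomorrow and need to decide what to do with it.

It could well be real, but I wouldn't credit buffering yet. An unchanged rim makes sense, because the outer 50 µm or so is already close to medium pH and its signal is probably mostly adsorbed peptide. The core is your acidity readout, likely because peptide inserts there and stays, building up over the day. Plot intensity against depth in 20 µm bins and compare the rise beyond the dip you'd expect at roughly 50 to 100 µm.

The main rival is size, since 480 versus 570 µm is about 40% less volume, which could mean a less acidic core with fewer dead cells to trap peptide. Looser spheroids may also lose peptide during washing, or simply have fewer cells per area. Check your existing images for DAPI density, and compare only sections through the true middle.

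Tomorrow I'd split the plate into untreated, bicarbonate for three days, bicarbonate only during the final day with pHLIP, and NaCl matched to the added sodium for three days. Aim for at least six each, starting at similar sizes and harvesting together. Equilibrate the media in the incubator first, measure their pH, and record diameters before labelling.

If the short treatment dims the core without changing size, and NaCl doesn't, buffering is your best explanation. If only the long treatment works, compare against size-matched untreated spheroids next. Add a fixable dead-cell stain and, if you have one, a non-inserting control peptide such as K-pHLIP in spare wells. It should label the rim but not the core.

For now, you can say that bicarbonate reduced core pHLIP labelling by about 60% in one experiment.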